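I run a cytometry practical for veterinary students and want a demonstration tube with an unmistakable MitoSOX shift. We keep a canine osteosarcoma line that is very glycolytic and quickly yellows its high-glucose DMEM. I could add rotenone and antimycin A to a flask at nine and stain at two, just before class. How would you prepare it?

At nine, switch the flask to glucose-free medium containing the inhibitors. If you just spike the existing DMEM, students may see two overlapping peaks, however generous the dose. Glucose probably keeps such cells' energy supply and antioxidant defenses going. Removing it during inhibition can give a big shift that neither measure gives by itself.

Rinse twice with warm PBS, then add glucose-free DMEM with normal glutamine and cystine, dialyzed serum, 0.5 µM rotenone and 100 µM antimycin A. At two, stain for 30 minutes with 5 µM MitoSOX in glucose-free buffer, wash, and run straight away with a compatible viability dye.

Rehearse beforehand, because the evidence from human lines is slim and mixed, and your dog cells may differ. Prepare treated and vehicle flasks both with and without glucose, and compare their live-cell medians. See whether 1–10 µM antimycin is enough, too. If many cells die, as those high in SLC7A11 can within hours of losing glucose, start later in the morning.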